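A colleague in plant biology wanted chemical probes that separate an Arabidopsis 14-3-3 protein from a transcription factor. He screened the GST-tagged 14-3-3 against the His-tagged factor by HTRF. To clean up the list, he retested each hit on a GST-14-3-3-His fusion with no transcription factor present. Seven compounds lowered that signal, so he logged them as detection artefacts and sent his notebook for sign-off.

I would change those seven entries to "unresolved". Leaving out the transcription factor still leaves the protein he hopes to target. Because GST dimerises, some energy transfer may occur between fusion molecules, and a true 14-3-3 ligand could disturb it. That explanation is unproven, but his experiment cannot distinguish a binder from an artefact.

The missing reagent is His-tagged GST. He should titrate the fusion to the primary assay's signal, use His-GST at that same concentration, and keep antibodies and buffer identical. He can then run dilution series in all three assays, watching the donor channel for optical effects.

A compound that suppresses His-GST at about its primary potency can go. One that suppresses the fusion but spares His-GST should move on to thermophoresis or SPR with GST-free 14-3-3, alongside the hits that affected neither control.

How often this pattern marks a useful probe is unknown, and protein aggregation could mimic it. Any binder therefore still needs to reduce native co-immunoprecipitation, normalised to recovered bait, and show activity in plant cells.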